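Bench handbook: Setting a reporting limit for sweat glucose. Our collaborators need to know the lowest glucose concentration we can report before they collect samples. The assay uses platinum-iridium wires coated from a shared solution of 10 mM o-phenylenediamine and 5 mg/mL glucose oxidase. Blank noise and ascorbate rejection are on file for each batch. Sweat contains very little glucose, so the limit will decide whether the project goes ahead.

1. Before setting the limit, make wires with 300 mM monomer and 1 mg/mL enzyme. Dilute monomer can trap little active enzyme despite a high enzyme-to-monomer ratio, while extra enzyme adds little at 300 mM.
2. Measure glucose slopes on several wires per recipe, because laboratories report mixed outcomes. Ascorbate rejection can stay excellent while sensitivity drops by tens of times.
3. Use the recipe with the lowest ascorbate-to-glucose current ratio at sweat concentrations. Estimate its limit as ten blank standard deviations divided by its slope, since lost sensitivity raises the limit proportionally.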